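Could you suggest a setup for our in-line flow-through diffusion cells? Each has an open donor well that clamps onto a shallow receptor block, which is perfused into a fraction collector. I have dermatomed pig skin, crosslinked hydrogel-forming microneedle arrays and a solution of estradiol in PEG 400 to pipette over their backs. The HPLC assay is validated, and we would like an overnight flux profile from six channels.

The usual choice would be a perforated weight on each array, but a loose weight can let the needles back out. Your hydrogel barely swells in PEG 400 and needs water from the skin, so a lifted array leaves that channel's fractions blank.

Let the cell's clamp do the holding. Fix the skin beneath a steel spacer ring about 0.5 mm thick, which leaves room for swelling. On dental wax, press the array in through the ring for 30 seconds. **Cover ring and array with a rigid, open steel grid, and clamp it between donor well and receptor block.** Only then flood the grid with solution and seal the well.

Collect the first fraction by 15 minutes, choose the perfusate's co-solvent level from measured solubility, and include needle-free channels. Afterwards, look for swollen, embedded needles and a complete pattern of holes with methylene blue.

Experience with this arrangement is limited and comes from Franz cells, so cut the parts to fit your blocks and pilot the spacer thickness, checking for leaks under flow.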